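A trough in a map of protein-bound bacterial DNA looks like bare DNA. Yet one mapping method collects only the layer between two liquids in an extraction, and in some species, stretches coated with silencing proteins are scarce there. They probably travel elsewhere in the tube, so a search for peaks misses them.

An empty bacterial extract can be equally deceptive. Cells engineered to make a fluorinated sugar phosphate release most of it into the broth, possibly through damaged membranes. Pour off the broth, and a working pathway seems dead. Both measurements describe what a preparation retained, and are mistaken for descriptions of the original sample.

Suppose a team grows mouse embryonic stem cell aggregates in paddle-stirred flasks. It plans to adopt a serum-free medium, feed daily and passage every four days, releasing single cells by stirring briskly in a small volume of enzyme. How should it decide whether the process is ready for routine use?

Here too, a preparation stands between the sample and the instrument, and not everything need get through. The cell suspension corresponds to the collected layer or the pellet. Cells that burst, or become tangled in spilled DNA, are missing from it, so the percentage alive would flatter the process. Unlike a product in broth, burst cells cannot be retrieved and counted. The reference must be taken beforehand.

With pluripotent aggregates in Vertical-Wheel bioreactors, a medium change can cost 30–70% of a stirred harvest while viability stays above 80%. For these flasks, that is a suspicion to test. In each medium, take a well-mixed sample before harvest and digest it gently in a tube for the same time. Scale its count to the flask and calculate what fraction the harvest delivers. A deficit confined to the new medium would suggest greater sensitivity to stirring forces, since enzyme time is equal. Switch only when recovery and growth hold for three passages.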